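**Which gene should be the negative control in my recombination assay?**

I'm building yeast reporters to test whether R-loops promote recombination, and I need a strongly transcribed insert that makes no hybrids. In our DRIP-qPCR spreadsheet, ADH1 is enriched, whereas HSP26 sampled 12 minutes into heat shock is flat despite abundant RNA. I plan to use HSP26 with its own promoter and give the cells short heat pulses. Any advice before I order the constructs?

**Best answer**

Your HSP26 sample was taken just 12 minutes after induction, whereas ADH1 is on all the time. DRIP can recover stable hybrids at a constitutive gene yet miss those at a newly activated one, most likely because they don't withstand DNA isolation. Your "hybrid-free" reporter could therefore contain R-loops and lead you to dismiss their role in recombination.

Vet it by R-ChIP before ordering. Give FLAG-RNase H1 and empty-vector strains your intended pulse, keeping unheated portions of both. Crucially, crosslink right in the flask, at its current temperature, with 1% formaldehyde for 10 minutes. Quench with 0.27 M glycine, and only then pellet, lyse, sonicate and pull down FLAG. Compare percent input without scaling to ADH1, which heat may turn down.

If HSP26 climbs with the pulse and clears both intergenic and heated empty-vector background, choose another insert. The readout is indirect and has little validation across induced genes, so test whichever reporter you build as well. Hybrid-driven recombination should go up in a THO mutant and down with RNase H1 overexpression.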